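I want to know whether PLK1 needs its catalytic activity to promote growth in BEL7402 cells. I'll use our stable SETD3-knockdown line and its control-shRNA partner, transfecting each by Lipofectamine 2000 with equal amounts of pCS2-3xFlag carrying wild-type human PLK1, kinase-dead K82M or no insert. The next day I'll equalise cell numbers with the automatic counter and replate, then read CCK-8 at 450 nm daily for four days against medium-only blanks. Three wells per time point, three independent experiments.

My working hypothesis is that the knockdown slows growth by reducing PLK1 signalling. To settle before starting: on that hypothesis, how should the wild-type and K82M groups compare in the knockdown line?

If SETD3 knockdown slows growth by lowering PLK1 signalling, extra active kinase should restore some growth. The pCS2 construct uses a CMV promoter, so it bypasses regulation of the endogenous PLK1 promoter, and a SETD3 hairpin should not target its transcript.

The first complication is that the expressed protein can do more than supply activity. K82M retains its polo-box domain and can compete with endogenous PLK1 for docking sites, delaying mitosis. This could push growth below the empty-vector level, widening the expected gap. Very high wild-type expression can also disturb mitosis, but erasing the gap would require that harm to outweigh both rescue and the mutant's own toxicity, which is unlikely. The empty-vector group distinguishes true rescue from mutant inhibition, and a Flag blot can confirm comparable expression.

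The second concern is transient delivery. Lipofectamine and plasmid DNA stress cells, but all groups receive equal amounts and the same small tag is on both proteins. Recounting and replating remove most differences from early cell loss. Untransfected cells and plasmid dilution will shrink the effect, especially by days three and four, but should not reverse it.

Finally, CCK-8 measures cellular reducing activity, so enlarged or arrested cells can give more signal per cell. That could understate K82M inhibition, but is unlikely to conceal a sustained difference in proliferation over several doublings. Medium blanks account for background colour.

On the hypothesis, wild-type PLK1 should give faster growth than K82M in the knockdown line, probably with partial recovery towards the control-shRNA level. K82M should lie at or below empty vector. Wild type exceeding empty vector, while K82M does not, would support a requirement for catalytic activity. A proportionally larger rescue in knockdown than in control cells would further support the proposed link to SETD3.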